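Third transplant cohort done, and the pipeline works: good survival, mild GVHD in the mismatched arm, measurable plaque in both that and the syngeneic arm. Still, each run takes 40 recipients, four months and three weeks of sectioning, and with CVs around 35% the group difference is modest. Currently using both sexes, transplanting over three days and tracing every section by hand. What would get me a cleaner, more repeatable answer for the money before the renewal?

I'd change the main comparison to mismatched marrow with versus without that donor's T cells. Your current arms also differ in macrophage genetics, and a resistant donor such as BALB/b can lower plaque enough to mask harm from GVHD. This may not hold for your pairing, so check by comparing marrow-only groups from both donors. A smaller syngeneic pair, with and without T cells, allows that and helps show whether the T-cell effect requires a mismatch.

Put the money into one adequately sized, single-sex cohort, with root lesion area as the sole primary endpoint. First, though, analyse your three cohorts together using log area, with treatment, sex and transplant day nested within cohort in the model. That shows where the noise lies and may give you a preliminary renewal figure.

At a 35% CV, 20 mice per main arm gives 80% power only for a difference of about 30%. Detecting 25% takes roughly 32 per arm, or 17 if you can bring the CV down to 25%. Add 10% for losses.

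Females usually give larger root lesions, so use them within a two-week age range and cite your existing data on both sexes. If sex adds little variance, or the effect differs by sex, keep both and stratify. Transplant in one day with one cell pool per donor strain if practical. Otherwise, balance all arms within each day. Use one diet lot and spread each arm over several cages.

Save labour by tracing five or six blinded sections, 80 to 100 microns apart, from a fixed valve landmark. Test this on your existing tracings first, and bank the intervening slides. If the pooled difference is under about 15%, repeating the old design is unlikely to settle it, and staining existing sections for T cells, macrophages and collagen is a better buy than that repeat.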